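Can a protocol mislead even when its positive control works? An immune-triggering peptide stunts Arabidopsis seedlings in their customary sugary medium, yet responsive poppies can seem unaffected there, possibly because sugar pays for their defence. Without sucrose, their response appears. Conditions proven for one candidate may conceal what another can do.

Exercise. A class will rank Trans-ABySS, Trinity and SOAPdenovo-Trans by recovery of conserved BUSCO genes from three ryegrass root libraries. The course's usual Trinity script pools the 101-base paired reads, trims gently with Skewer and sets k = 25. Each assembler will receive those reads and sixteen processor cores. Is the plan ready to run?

Solution. A procedure established for one contender has been extended to all, and any that needs something different will be undervalued. Trinity stands where Arabidopsis did, and gentle trimming where the sugar did. The counterpart of poppy is known to be SOAPdenovo-Trans, whose recovery at k = 25 can fall by about half, while the other two usually gain slightly. The class would attribute the whole gap to the software.

The plan needs revising, because no one trimming regime is best for all three. Correct the reads with Rcorrector, and add a Trimmomatic branch with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Losing nearly a quarter of the reads is acceptable. Run each assembler on both branches. On the strict branch, include SOAPdenovo-Trans at k = 21 and with multiple k-mers, where it can equal or outdo Trinity, and report each rank with its settings.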